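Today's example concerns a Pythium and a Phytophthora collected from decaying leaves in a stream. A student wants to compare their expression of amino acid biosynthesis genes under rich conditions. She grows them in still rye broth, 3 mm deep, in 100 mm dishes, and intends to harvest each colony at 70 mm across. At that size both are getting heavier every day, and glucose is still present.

Her target is 49% coverage, which is probably too late. Half the free amino acids can be gone at 20%, and mats keep gaining weight after the rest disappears, so neither weight nor glucose would warn her. She should stage each culture by its spent broth. She must filter it, precipitate protein, assay free amino acids, and divide by the value for uninoculated broth. She should pilot sizes around 45 mm, choose one for each species that leaves about half or more, and then verify every dish at harvest.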